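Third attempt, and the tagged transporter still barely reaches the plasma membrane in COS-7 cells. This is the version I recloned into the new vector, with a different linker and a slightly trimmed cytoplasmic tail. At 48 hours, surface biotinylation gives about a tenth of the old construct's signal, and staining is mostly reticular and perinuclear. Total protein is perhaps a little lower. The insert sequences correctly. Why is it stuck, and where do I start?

The trimmed tail is the likeliest culprit. Reticular and perinuclear staining suggests ER retention, and even a few residues can carry an ER export signal, a PDZ-binding motif or a 14-3-3 site that masks a retention signal. Trimming can also create a dilysine retrieval signal by bringing lysines to the third and fourth or fifth positions from the C-terminus. A slightly lower total fits some degradation of retained protein, but cannot explain a tenfold surface loss.

Second is the linker, which could crowd a sorting signal or disturb folding by holding the tag too close. Restore the old one or use a flexible glycine and serine linker of 10 to 15 residues. Third is something the vector adds, such as extra residues before the stop codon or a different tag version that oligomerises. Align the complete translated reading frames of both plasmids today, because a correct insert doesn't exclude these.

Rather than repeat the transfection, make two constructs in the new vector: the full tail with the new linker, and the trimmed tail with the old linker. Run them beside the old and new constructs, comparing surface to total signal and blotting for a cytosolic protein to check that the biotin stayed outside. Whichever restoration rescues delivery identifies the cause. If neither does, move the entire old reading frame into the new vector to separate a combined effect from a backbone problem.

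While you clone, treat existing lysates with Endo H and PNGase F, provided the transporter is glycosylated. Endo H sensitivity supports ER retention, whereas resistance means it reached the Golgi and is being missorted or internalised. Calnexin and GM130 costaining is the alternative. Warm samples at 37 °C instead of boiling, since transporters often aggregate.

If you simply need a working construct, restore the original tail and linker together. Should the trim be essential, add residues back a few at a time to find the shortest version that traffics.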